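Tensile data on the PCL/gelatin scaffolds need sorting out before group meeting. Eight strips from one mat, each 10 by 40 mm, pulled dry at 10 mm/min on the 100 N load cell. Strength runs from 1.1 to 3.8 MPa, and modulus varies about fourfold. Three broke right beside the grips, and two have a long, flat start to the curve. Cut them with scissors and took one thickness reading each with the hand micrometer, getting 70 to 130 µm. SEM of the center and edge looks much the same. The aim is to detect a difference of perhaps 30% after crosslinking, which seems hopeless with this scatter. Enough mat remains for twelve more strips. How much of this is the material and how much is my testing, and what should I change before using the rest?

Much of this scatter is probably from testing, although these data can't give an exact split. Your thickness readings span nearly twofold and feed directly into both strength and modulus. Similar SEM images argue against different fiber morphology, but don't exclude real thickness variation.

Before cutting more, I'd reanalyze what you have:

- Check thickness first, because a micrometer crushes these mats. Weigh each strip's pieces on a balance reading to 0.01 mg, then divide peak force by mass per original length. If the scatter shrinks substantially, thickness was the main problem.
- Flag the three grip breaks, which probably underestimate strength, and show results with and without them. Their moduli may still be usable.
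- Treat the flat starts as likely slack. Rezero at a small common preload, correct the gauge length and fit the modulus over one strain window. Drop those moduli if there are signs of slipping.

For the remaining strips, practice these changes on offcuts:

- Cut in one direction with a fresh blade and template, since scissors leave nicks.
- Weigh every strip and take five thickness readings with a low-force gauge, or between coverslips.
- Mount each in a paper window frame with a 20 mm gauge length, pad the grips and snip the frame after clamping.
- Use a 10 N cell if available, as your peak loads are only a few newtons.
- Condition everything together overnight, because gelatin is sensitive to humidity.

Cut the twelve as six neighboring pairs and crosslink one from each, chosen randomly. Six per group gives a reasonable chance of detecting 30% if the coefficient of variation falls to about 15%. If your reanalysis stays above 20%, treat this as a pilot and spin more mats, which you'll need anyway to show that the effect repeats.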